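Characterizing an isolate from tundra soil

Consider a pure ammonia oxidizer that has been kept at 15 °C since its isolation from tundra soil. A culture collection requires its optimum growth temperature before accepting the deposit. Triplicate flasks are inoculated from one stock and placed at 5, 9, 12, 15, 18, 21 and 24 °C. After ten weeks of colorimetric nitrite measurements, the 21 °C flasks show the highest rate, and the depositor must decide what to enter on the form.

Subculture the leading candidates through at least three passages before entering any value. Here that means 18, 21 and 24 °C, with 15 °C as the reference. Make every transfer alike, for example a 20% inoculum at 650 µM nitrite into medium containing 1 mM ammonium.

The first flasks reveal only how cells raised at 15 °C behave for a few divisions elsewhere. A temperature that speeds up those divisions may fail to support later ones, and the second passage need not mark the end of the decline.

In each passage, calculate the rate as the slope of ln(nitrite) over time in the exponential region, and record where nitrite levels off. A continuing fall in either measure relative to the reference disqualifies that temperature. An ambiguous trend calls for another passage. The optimum is the fastest temperature left. Thus, if 21 °C fades while 18 °C holds steady and outpaces the rest, the entry is 18 °C.

The full curve takes about a year, because ten quiet weeks at 5 °C cannot distinguish slow growth from none.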